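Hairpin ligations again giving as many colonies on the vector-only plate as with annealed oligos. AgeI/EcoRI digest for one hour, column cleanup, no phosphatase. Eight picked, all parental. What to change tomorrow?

Your background is almost certainly uncut or singly cut vector, which a column doesn't remove. If there is a stuffer, that also comes through the column and can ligate back in.

1. Digest 2–3 µg in 50 µl for three hours with about 20 units of each enzyme, preferably the HF versions. Run single digests alongside, since each should fully linearise the plasmid. Replace any enzyme that doesn't, with AgeI the first suspect.
2. Gel-purify the backbone, running it well clear of uncut plasmid. With the pLKO.1 stuffer vector, expect about 7 kb and 1.9 kb.
3. If the sites are close together, the gel can't separate single from double cuts, so add phosphatase. You must then phosphorylate the oligos with T4 PNK.
4. Reanneal the oligos from 95°C with slow cooling, and ligate 20–50 ng of vector with roughly a three- to tenfold molar excess. That is only about 1–4 ng of duplex, so dilute it well.
5. Plate vector-only controls with and without ligase. Colonies without ligase indicate uncut plasmid, while extra colonies with ligase indicate religation.

Pick colonies once the insert plate has several times the background. If background persists, digest the finished, heat-inactivated ligation with an enzyme that cuts only the parental stuffer. If both plates are bare, check the oligo overhangs.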